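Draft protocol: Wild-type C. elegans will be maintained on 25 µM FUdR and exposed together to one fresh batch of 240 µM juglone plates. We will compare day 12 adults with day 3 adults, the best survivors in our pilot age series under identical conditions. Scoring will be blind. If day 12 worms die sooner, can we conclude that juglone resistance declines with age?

Comments: Variation in plate potency is no concern, since everyone meets the same batch at once.

A lone young reference can mislead when a trait is still rising, because it understates the height from which the fall begins. On juglone, day 1 adults can even die before day 12 adults, hiding a decline from day 3. The pattern varies among labs and needs a local check, which your pilot supplies. Your reference already sits at the peak, so shorter survival on day 12 would support a decline in juglone resistance from day 3. Two ages suffice.

1. Stagger the cohorts to reach days 3 and 12 together.
2. Expose at least three biological replicates of twenty worms per age.
3. Score hourly, and report the loss relative to day 3.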